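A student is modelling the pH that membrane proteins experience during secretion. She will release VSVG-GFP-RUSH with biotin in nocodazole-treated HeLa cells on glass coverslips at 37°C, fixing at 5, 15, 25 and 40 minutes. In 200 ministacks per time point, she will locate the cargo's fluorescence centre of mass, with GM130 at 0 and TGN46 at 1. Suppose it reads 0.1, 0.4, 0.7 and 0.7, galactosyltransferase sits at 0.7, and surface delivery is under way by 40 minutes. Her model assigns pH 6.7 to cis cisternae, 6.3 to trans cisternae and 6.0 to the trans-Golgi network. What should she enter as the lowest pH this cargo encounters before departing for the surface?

The cargo starts on its hook in the ER, near neutral pH, and biotin lets it go. It reaches the cis side by 5 minutes, the middle of the stack by 15 and the galactosyltransferase position by 25. At 40 minutes the reading hasn't moved, yet some cargo is at the surface. That tempts me to say it leaves from the trans cisternae at pH 6.3.

I don't much doubt the positions. Centres of mass can be located well below the diffraction limit, and 200 ministacks should easily separate 0.7 from 1. Nocodazole hasn't blocked secretion, and at 37°C there is no cold-induced exit block. Late arrivals could pull the average backwards, although I'd expect it to creep forwards as the ER empties.

But which molecules get counted at 40 minutes? Only those still in the ministack, with each compartment weighted by how much cargo is waiting there. Anything that has crossed the trans-Golgi network and left contributes nothing. If, for illustration, cargo waits fifteen minutes at 0.7 and then spends one minute at 1, the centre sits near 0.72. A little cargo lagging in the medial cisternae would erase even that difference. Direct exit from the trans cisternae and quick passage through the network therefore predict practically the same plateau, and both deliver to the surface.

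Her parameter is a minimum, so a short visit matters, since exposed side chains protonate far faster than cargo moves. Entering 6.3 would assert that the network is bypassed, which these measurements cannot establish. They don't demonstrate passage either, so I have to rest the choice on the conventional secretory route.

She should enter pH 6.0, labelled as an assumption that the cargo leaves through the trans-Golgi network. I'm confident that the plateau at 0.7 shows only where the remaining cargo is centred and cannot exclude a brief, more acidic step. I'm only moderately sure of the route itself, because she hasn't measured the exit site.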